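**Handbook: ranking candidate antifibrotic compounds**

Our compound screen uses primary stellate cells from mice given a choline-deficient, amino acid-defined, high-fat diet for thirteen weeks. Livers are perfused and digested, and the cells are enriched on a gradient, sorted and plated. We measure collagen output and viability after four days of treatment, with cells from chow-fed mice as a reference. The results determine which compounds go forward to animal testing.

1. Put penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) into every buffer except the initial EGTA. These livers probably harbor gut bacteria, which careful handling cannot exclude and which would distort the ranking.
2. Maintain antibiotics in all wells, including references, and examine them daily. Bacteria may persist, and the antibiotics' effects on longer cultures are untested.
3. Collect green-autofluorescent cells separately, using a 100 µm nozzle at 25 psi. They remain droplet-rich despite fibrosis, and their fragility could be mistaken for compound toxicity.
4. Co-stain for desmin, F4/80 and CD45, because these apparent stellate cells could include macrophages.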